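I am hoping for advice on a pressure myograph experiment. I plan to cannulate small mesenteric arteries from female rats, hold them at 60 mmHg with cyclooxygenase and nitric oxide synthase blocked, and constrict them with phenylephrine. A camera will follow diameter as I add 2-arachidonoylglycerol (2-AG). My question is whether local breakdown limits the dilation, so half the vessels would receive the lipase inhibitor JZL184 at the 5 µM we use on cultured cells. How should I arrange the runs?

Reduce the JZL184 to 300 nM. On a wire myograph, that is enough to enhance relaxation to 2-AG in these arteries, while higher concentrations may relax them unaided. Your camera would record any such loss of tone as widening, which you could mistake for potentiation, and less constriction would remain for 2-AG to reverse.

Begin with a few pairs of constricted vessels, giving inhibitor alone to one and matched vehicle to the other. Track diameter for 40 minutes plus the duration of a whole curve. If the treated vessels widen more, reduce the concentration and repeat. If they hold their diameter equally well, keep 300 nM.

For the main runs, incubate for 40 minutes and add 2-AG cumulatively from 1 nM to 10 µM. Calculate percentage dilation as 100 × (diameter − constricted diameter) / (passive diameter − constricted diameter), taking passive diameter in calcium-free buffer at the end. Run anandamide in separate vessels to test specificity, and compare the areas under the inhibitor and vehicle curves.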